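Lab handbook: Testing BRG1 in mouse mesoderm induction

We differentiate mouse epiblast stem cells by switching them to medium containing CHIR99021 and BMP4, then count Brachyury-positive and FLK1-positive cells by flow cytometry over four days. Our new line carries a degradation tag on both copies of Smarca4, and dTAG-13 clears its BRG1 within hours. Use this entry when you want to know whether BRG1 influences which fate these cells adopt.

1. Add dTAG-13 or matched DMSO in maintenance medium 24 hours before induction. This step matters most. Even a fast degrader added with the cue can give a false negative, because leftover protein may act in the first hours, or chromatin may change more slowly than protein disappears.
2. At induction, check spare wells for BRG1 loss and retained OCT4 and NANOG. This tests whether pretreatment has disturbed pluripotency.
3. Induce with compound present and renew it daily. This continuous arm against DMSO is your primary comparison.
4. Start other wells on days 0, 1 and 2, treating to the end. These show how late depletion can begin.
5. Wash out separate pretreated wells on days 0, 1 and 2. These show how long depletion must last. Blot for recovery, since removing compound does not immediately restore protein.
6. Gate markers jointly so that minority populations stay visible. Adopt the shortest window that matches continuous treatment.

The 24-hour lead is borrowed from neural induction of one human line, so include a 48-hour lead on your first run.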